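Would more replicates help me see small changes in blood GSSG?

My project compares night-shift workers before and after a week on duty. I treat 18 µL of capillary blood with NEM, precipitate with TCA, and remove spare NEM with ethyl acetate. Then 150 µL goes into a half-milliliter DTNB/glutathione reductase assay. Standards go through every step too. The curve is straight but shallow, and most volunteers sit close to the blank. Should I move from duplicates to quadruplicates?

Best answer: Change your extraction solvent first. Ethyl acetate can take away most of the reductase rate when so much extract enters the assay, probably because it dissolves appreciably in the water layer. Your matched standards account for the slowdown, but neither they nor extra replicates bring the signal back. The customary dichloromethane would still cost around half, and chloroform somewhat more.

Use 1-octanol, with which you can expect to keep roughly 95%. Give each 150 µL supernatant three two-minute shakes, each with 750 µL of fresh octanol. After every shake, spin at 10,000 × g for 30 seconds and throw away the top phase. That removes about 99% of the NEM. Neutralize the bottom phase and assay it directly, continuing to treat the standards the same way.

These figures rest on limited work with yeast enzyme, so run a processed standard beside an untreated one using your own reductase. Look for your lowest standard to reach at least triple the blank rate. Evaporating the ethyl acetate might also help, but you would need to test that.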